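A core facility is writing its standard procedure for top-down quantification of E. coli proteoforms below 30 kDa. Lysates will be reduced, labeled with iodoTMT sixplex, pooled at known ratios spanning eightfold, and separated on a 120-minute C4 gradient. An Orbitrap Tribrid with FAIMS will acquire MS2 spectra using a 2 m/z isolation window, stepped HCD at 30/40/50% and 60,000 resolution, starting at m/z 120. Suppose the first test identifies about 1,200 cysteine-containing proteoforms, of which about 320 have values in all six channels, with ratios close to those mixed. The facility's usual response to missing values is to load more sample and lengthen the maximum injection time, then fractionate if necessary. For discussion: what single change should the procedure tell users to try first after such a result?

Only about 27% of the identified proteoforms have complete values, so I need to work out where the reporter signal is being lost. The scan starts at m/z 120, below the reporters at 126 to 131, and 60,000 resolution easily separates sixplex channels. A failed label or a pooling error should distort the ratios, yet the 320 complete cases look right. Co-isolation could be hidden in a mixture like this, but it would tend to fill channels. The eightfold range probably decides which channels vanish first, which still leaves me asking why the reporters are so near the detection limit.

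Loading more and injecting longer would make sense if there were too few precursor ions. That is plausible, because intact proteins spread over many charge states and a 2 m/z window generally takes just one. But about 880 proteoforms supplied enough ions for identification without giving a full reporter set. The usual remedy takes for granted that those ions are being converted efficiently into reporters, and this test never varied the setting that controls that.

An intact protein spreads collision energy over many bonds, and iodoTMT puts tags only on its cysteines, which are usually few in E. coli proteins. Energies that preserve informative backbone fragments may therefore release reporters poorly. Stepping up to 50% helps, but only part of the ion population receives that step, and even that may be too gentle. If so, more sample would recover some values and appear to work, while leaving every user compensating for a poor yield. Longer injections would also cost scans, and fractionation would multiply instrument time.

Simply raising the energy throughout could destroy the fragments I need for identification, so I would give the two jobs separate scans. That costs cycle time too, but one reinjection of the same pool, at unchanged load and maximum injection time, would show whether the number of complete, accurate reporter sets rises.

I would tell users first to add a dedicated high-energy HCD scan of each precursor for quantification, with about 80% as an assumed starting value, while keeping 30/40/50% for identification. Poor reporter release remains an inference, but I am fairly confident this is the best first change.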